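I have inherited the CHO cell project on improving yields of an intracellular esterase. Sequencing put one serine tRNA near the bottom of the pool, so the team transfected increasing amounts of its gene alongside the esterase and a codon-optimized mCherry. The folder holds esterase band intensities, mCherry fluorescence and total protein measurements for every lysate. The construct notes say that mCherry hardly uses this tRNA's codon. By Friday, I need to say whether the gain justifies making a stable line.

My recommendation depends mostly on what I divide by. mCherry is tempting, but its codon list cannot prove that it ignores the added tRNA. In HEK293 cells, extra tRNA-Thr(UGU) raises an optimized GFP that nearly lacks the matching codon. If my two proteins rose equally, their ratio would show no benefit, and I could drop a useful approach.

I will therefore express esterase per unit of total protein and divide each dose's value by the zero-dose value. mCherry gets an identical calculation in its own column, as a second result. Only a flat column would persuade me to normalize to it.

Total protein leaves delivery differences uncorrected, so I need the mean of separate transfections, and plasmid qPCR if uptake seems to drift with dose. I will also request a titration with mCherry but no esterase, in case the esterase affects it, and another with an unrelated tRNA.

I do not know that this serine tRNA moves mCherry in hamster cells. The precedent covers one tRNA in one human line, and some scarce tRNAs do not raise GFP. Those controls will settle my case.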